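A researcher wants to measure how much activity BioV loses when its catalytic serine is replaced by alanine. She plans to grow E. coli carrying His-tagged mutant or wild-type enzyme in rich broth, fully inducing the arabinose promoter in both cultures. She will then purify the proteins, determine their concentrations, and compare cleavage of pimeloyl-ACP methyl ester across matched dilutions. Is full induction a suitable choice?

Start from what produces the signal. Early in a reaction, at a given substrate concentration, the amount of product is approximately the activity per enzyme molecule multiplied by the amount of enzyme and the time. A feeble enzyme can thus give a substantial signal if enough is present.

In a complementation test, the promoter sets that amount. This is why induction misleads when the BioV serine mutant is judged by growth of a ΔbioH strain: the abundant protein has enough residual activity to rescue, and the serine looks dispensable.

Here, the proteins are purified and quantified before anything is compared. The amount of enzyme in each reaction is set by pipetting. Induction determines how much stock she has, and does not enter the expression for product. Withholding arabinose would merely reduce her yield.

The procedure follows from this.

1. Grow and fully induce both cultures under the same conditions, so that the preparations are comparable.

2. Purify each soluble protein using separate resin, since a trace of wild type would be read as mutant activity.

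3. Check purity on a gel, exchange both proteins into the same buffer, and measure their concentrations by the same method.

4. Set up reactions containing 3, 10, 30 and 100 nM of each enzyme. This is the step at which abundance matters. Above roughly 300 nM the mutant does cleave substrate, which would blur the contrast with a wild-type reaction that has already finished.

5. Hold substrate concentration, temperature and incubation time constant, and include a reaction without enzyme to measure background hydrolysis.

6. Compare cleavage by mutant and wild type at each matched concentration. Where the mutant gives no detectable product, report its activity as below the detection limit.

The cultures serve only to supply protein, so she should induce both fully, as planned.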